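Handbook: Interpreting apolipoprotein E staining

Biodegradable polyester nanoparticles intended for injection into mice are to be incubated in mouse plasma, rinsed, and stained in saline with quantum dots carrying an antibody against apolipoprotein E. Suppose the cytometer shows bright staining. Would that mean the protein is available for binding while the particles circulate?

Label in 50% mouse plasma depleted of apolipoprotein E, alongside saline, before concluding that.

1. Compare titration plateaus, read unwashed against probe-only blanks. Human serum cuts corona IgG labelling on polystyrene and silica at least fivefold, so a drop is a risk to check here.
2. Match particle concentrations, since each event sums many particles.
3. If staining drops, try plasma only before labelling and, separately, only after. If both match saline, plasma hinders binding while present.
4. Keep the saline value if the media agree. Otherwise, report each as probe binding in its own medium.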